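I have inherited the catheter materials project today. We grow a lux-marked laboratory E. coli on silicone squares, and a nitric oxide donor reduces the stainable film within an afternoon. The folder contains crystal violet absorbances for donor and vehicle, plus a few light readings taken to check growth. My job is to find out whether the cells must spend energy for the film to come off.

I need cells that are inactive, still attached, and able to recover. My instinct is to borrow the azide concentration from our storage buffers, but established Salmonella films can take around 6% (w/v) for 2 hours to go dark. If I underdose, continued detachment could fool me into calling this passive.

That number is poorly established and may not transfer to E. coli on silicone. I will therefore run 0.5–10% sodium azide and an untreated control overnight, collecting luminescence every quarter hour. I want the gentlest exposure that holds background long enough for the assay. The powder could be fatal, so I will weigh it in the hood and wash the squares before any acid touches them.

Pretreated squares will get donor or vehicle, with azide kept or removed, for 2 and 4 hours. I will divide each blank-corrected donor absorbance by its vehicle value. Spare squares will cover continued darkness, biomass retention, viable counts, and equimolar salt. I will argue for an energy requirement only if detachment stops and then returns after washout.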